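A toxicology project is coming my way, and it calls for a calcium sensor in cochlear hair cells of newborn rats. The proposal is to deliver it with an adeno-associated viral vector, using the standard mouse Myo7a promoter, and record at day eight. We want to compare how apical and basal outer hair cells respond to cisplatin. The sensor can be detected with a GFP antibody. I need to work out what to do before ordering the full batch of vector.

My comparison needs the sensor in outer hair cells at both ends of the cochlea. That is exactly where this promoter falls short in six-day-old Myo7a::Actin-GFP mice: inner hair cells are clearly labelled, while outer cells are faint apically, sporadic in the middle and essentially blank basally. I cannot assume that rats will match. If they do, I could mistake a lack of sensor for a lack of response to cisplatin. Staining native MYO7A would not reassure me, since it marks every turn in the mouse too.

I will start with delivery, because cells that receive no vector are also dark. A ubiquitous promoter in the same capsid must label both apical and basal outer hair cells under my injection conditions. If it does not, I will fix that first.

Next I will give a small batch of the Myo7a vector and collect a few untreated cochleae on day eight. I will stain the sensor with the GFP antibody, so that low resting calcium does not pass for low expression, and counterstain for the hair cell marker MYO6. Microscope settings will stay fixed.

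For each of the apical, middle and basal turns, I will record what fraction of inner hair cells and what fraction of outer hair cells contain sensor. For amounts, I can divide sensor staining by MYO6 staining, provided MYO6 is as even along my rat samples as it is in neonatal mice.

Enough sensor in outer cells at both ends means the promoter stays. Dim staining in both cell types sends me back to the construct and detection. Bright inner cells beside inadequate outer cells mean trying another driver, starting with Myo15 or Pou4f3 elements. Those would get identical scoring, plus checks of onset, expression elsewhere and hearing. I will order the full batch only for a construct that covers both target populations on day eight.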